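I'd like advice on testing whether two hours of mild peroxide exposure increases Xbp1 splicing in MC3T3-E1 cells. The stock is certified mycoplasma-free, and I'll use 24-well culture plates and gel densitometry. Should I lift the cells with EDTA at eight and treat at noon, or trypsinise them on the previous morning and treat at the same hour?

Many would first suspect contamination as a source of background stress, but your stock has been screened.

I'm more concerned about measuring so soon after a physical disturbance, because cells' reactions to preparation can swamp their reactions to the experiment. In isolated chick retina, merely cutting a corner can launch a wave that suppresses light responses across the piece, probably through slight injury. Your equivalent of the cut is replating, although your signal would rise. Stressed controls could hide a weak peroxide effect.

Choose the previous morning. Passaging itself makes MC3T3-E1 cells splice Xbp1, most strongly at about 6 hours, exactly when your first schedule harvests. The response follows attachment and spreading, and EDTA gives much the same result as trypsin. Allow at least 24 hours for the return to baseline, keep the wells subconfluent, and collect treated and untreated cells together.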